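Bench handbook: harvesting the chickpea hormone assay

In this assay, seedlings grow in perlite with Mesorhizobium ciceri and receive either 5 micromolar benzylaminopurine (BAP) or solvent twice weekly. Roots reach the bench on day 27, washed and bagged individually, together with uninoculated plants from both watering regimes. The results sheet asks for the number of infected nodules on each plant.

Most newcomers reach for a blade and look for pink, but BAP-induced pseudonodules can be pink, with peripheral vasculature, and hold no rhizobia.

1. Section structures of every colour centrally, because pink ones need verifying too.
2. Apply 0.05% toluidine blue, pH 4.4, to reveal infected cells.
3. Compare uninoculated BAP and inoculated solvent specimens first, since evidence is slim and cultivars may differ.
4. Record infection only where large central cells contain dark purple material, as walls also stain in uninfected tissue. Inspect several sections before recording a negative.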